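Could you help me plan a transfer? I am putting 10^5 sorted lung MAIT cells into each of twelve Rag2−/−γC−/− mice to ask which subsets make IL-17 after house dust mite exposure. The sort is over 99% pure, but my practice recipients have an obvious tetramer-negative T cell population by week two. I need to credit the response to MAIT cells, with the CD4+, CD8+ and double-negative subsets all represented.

A result from these mice could credit MAIT cells with the work of conventional T cells. Inject 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 and again on day 5 or 6, then stop. Begin exposure no earlier than day 14.

Although many MAIT cells carry these targets, the expanded graft keeps roughly its usual frequency and all three subsets, while conventional T cells become undetectable. The evidence is limited, so first compare MAIT counts and subsets in treated and untreated recipients.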